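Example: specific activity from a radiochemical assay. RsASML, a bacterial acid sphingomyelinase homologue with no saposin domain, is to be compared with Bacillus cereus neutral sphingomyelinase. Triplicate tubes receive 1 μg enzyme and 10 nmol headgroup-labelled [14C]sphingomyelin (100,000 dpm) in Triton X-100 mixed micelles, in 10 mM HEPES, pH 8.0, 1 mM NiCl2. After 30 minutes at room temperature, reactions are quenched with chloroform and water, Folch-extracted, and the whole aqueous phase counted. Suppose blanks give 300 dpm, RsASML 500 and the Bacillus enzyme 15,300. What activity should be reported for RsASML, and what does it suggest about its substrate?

Let's turn counts into product first. Cleavage releases labelled phosphocholine into the aqueous phase, while intact sphingomyelin stays in the chloroform. We have 10,000 dpm per nmol and count the whole aqueous phase. The Bacillus enzyme gives 15,000 net dpm, or 1.5 nmol in 30 minutes from 0.001 mg, which is 50 nmol/min/mg at a reasonable 15% conversion. RsASML gives 200 net dpm, or 0.02 nmol, which is about 0.7 nmol/min/mg. That excess is only 0.2% of the input, so slight phase carryover could account for it.

Could the micelles be hiding substrate from an enzyme without a saposin domain? To conceal activity comparable to the control, they would have to suppress it about 75-fold. But the saposin domain mainly helps an enzyme reach lipid in bilayers, and detergent largely relieves that need by presenting headgroups on small, dynamic micelles. The Bacillus enzyme has its own membrane-binding features, so it is an imperfect comparison, but it confirms that the substrate is cleavable and the product recoverable. Poor presentation is an unlikely main explanation.

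We should also ask whether RsASML is simply inactive in this preparation or buffer, which the Bacillus control cannot tell us. The family name does not require an acidic optimum, as some relatives work near neutral pH on soluble substrates. Turnover of p-nitrophenyl phosphorylcholine in the same buffer would establish that our protein is active.

We report little or no sphingomyelinase activity under these conditions: nominally 0.7 nmol/min/mg, close to background and about 1.3% of the Bacillus value. Provided the protein is active, this suggests that sphingomyelin is not its preferred substrate. Together with the missing saposin domain, it points towards a water-soluble phosphoester, with nucleotides and CDP-choline being sensible candidates to test.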